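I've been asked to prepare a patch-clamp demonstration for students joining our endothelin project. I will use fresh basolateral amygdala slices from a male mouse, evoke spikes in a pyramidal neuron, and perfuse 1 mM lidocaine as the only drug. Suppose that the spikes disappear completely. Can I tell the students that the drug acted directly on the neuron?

I would hesitate if the bath held nanomolar endothelin-1. That silences these cells too, but it may also constrict vessels and destabilize the recording, so I would start at 200 pM and want evidence of a sound recording before trusting silence at higher doses.

This bath contains only lidocaine, which blocks the voltage-gated sodium channels that generate action potentials. Losing spikes is exactly what that action produces. I'll run the ordinary baseline, drug and wash sequence and present it as a direct neuronal effect.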